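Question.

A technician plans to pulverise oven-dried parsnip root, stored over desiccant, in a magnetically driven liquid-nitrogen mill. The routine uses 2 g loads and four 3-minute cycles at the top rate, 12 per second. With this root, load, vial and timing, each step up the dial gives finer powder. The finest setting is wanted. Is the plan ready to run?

Model answer. Dampness might cause caking, but this root is dried and stored dry.

Running flat out does resemble cases where excess lowers yield, as when too much reagent inexplicably weakens the labelling of ketones in natural organic matter. Such a loss requires a setting beyond the optimum. Magnetic mills can reach one: dried root may come out twice as coarse at 15 per second as at 10, and further grinding won't close the gap.

Here, however, fineness improves all the way to the last setting, so there is no falling side of the curve within reach. The plan is ready. Load 2 g, precool as usual, and run the four cycles at 12.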